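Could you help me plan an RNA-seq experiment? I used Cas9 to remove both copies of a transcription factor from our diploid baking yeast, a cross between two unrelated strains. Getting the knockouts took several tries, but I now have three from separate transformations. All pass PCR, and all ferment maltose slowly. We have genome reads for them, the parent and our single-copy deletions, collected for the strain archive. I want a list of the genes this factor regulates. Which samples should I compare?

Ordinarily you would compare knockouts with the parent, but that credits every difference to the deletion. All three could have lost heterozygosity across a chromosome, perhaps because only such cells survived, and thousands of newly homozygous variants could alter expression.

Before extracting RNA, plot alternate reads divided by total reads at every parental heterozygous site, genome-wide, in the knockouts and single-copy controls. Long shifts from 0.5 to 0 or 1 reveal the loss. If the genomes are otherwise unchanged, proceed. If not, compare each knockout with its own add-back, and limit your gene list to that background.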